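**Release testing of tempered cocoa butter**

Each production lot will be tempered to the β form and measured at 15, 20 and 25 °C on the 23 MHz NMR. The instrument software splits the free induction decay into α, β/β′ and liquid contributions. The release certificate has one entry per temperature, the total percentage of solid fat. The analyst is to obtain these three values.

1. Equilibrate each tube and record its free induction decay, keeping the temperature steady because solids content depends on it.
2. Run the usual three-term fit. It misassigns about a fifth of the signal to α in β/β′-rich butter, which matters when reporting crystal forms. This certificate needs only their sum, which that transfer preserves.
3. Calculate 100 × (α + β/β′)/(α + β/β′ + liquid). A distribution fit with added echoes agrees within about 2 points, so the extra work is unnecessary.
4. Enter that total on the certificate.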